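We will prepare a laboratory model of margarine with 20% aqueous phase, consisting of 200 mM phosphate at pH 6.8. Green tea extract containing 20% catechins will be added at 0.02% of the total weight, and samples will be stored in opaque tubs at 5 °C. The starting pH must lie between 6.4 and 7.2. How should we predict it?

Light damage to the fat is an obvious concern, but the opaque tubs prevent it.

Most of this powder is unspecified, and what a specification omits can govern a product's behaviour. Preparations of the milk protein lactoferrin differ widely against yeasts, probably because some carry potent fragments. Green tea extract, possibly acidified by its supplier, can pull weakly buffered margarine to about pH 4.3 when its catechins suggest 6 to 7.

To do that, however, it must exhaust the buffer. Your dose gives 1 g/L in the water. Even if it were entirely citric acid, that would be about 16 milliequivalents per litre, shifting 200 mM phosphate by less than 0.2 units. An ordinary buffer calculation is enough.

1. Prepare the phosphate at pH 6.8.
2. Dissolve the extract at 1 g/L.
3. Predict a pH near 6.8, and emulsify as planned.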